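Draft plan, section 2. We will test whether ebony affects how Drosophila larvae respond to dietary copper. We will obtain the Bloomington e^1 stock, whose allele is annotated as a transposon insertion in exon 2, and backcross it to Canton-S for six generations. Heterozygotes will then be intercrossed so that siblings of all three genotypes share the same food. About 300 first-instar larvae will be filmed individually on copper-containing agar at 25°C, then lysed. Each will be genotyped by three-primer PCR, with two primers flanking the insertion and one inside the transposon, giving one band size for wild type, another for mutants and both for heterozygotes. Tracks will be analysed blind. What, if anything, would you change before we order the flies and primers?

The larvae will be destroyed after filming, and first instars cannot be reliably sorted by ebony pigmentation. Every genotype assignment therefore rests on one PCR, whose design rests on the annotation of a very old allele.

The genetic design looks sound. Six backcrosses will leave some linked donor sequence, which limits attribution to ebony but is acceptable for an initial test. Shared food controls for rearing differences, and blind analysis protects the tracking. Three hundred larvae should give about 75 of each homozygote, enough for a moderate effect. A first instar provides adequate DNA for a short amplicon, and any carried-over copper should be greatly diluted.

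The internal primer could bind other copies of the transposon, but efficient amplification needs a nearby opposing primer, so that is a minor concern. Competition between products could obscure heterozygotes, although known heterozygous DNA would expose this readily.

The larger uncertainty is whether the stock contains the lesion exactly as described. Dark adults demonstrate loss of ebony function without establishing its molecular cause. The primers require the correct position, orientation and terminal sequence of the insertion, and an annotation may not supply these accurately for the flies that arrive. If the insertion lies elsewhere, mutants could give the wild-type band. If a primer site is deleted, heterozygotes could appear wild type. I have no evidence that either applies, but discovering it after filming would be expensive. The same assay is also the convenient way to follow this recessive allele through the backcrosses, so it is needed from the beginning.

I would order the flies now and keep the experiment, but postpone the final genotyping primers until the lesion is confirmed. First, amplify and sequence the annotated region from the stock and Canton-S, recovering the insertion junction if one is present. Then validate the resulting assay on single larvae from both parental stocks and their F1 before continuing the backcross. I am confident this short delay is worthwhile, although the annotation may well prove correct.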